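When you follow protein aggregation with thioflavin T (ThT) present throughout the reaction, the dye concentration can change your answer. With insect-derived full-length p53 in vitro, less aggregation is detected when the reaction contains 10 or 20 µM ThT. Borrowing such a dose from a staining or plate-reader protocol would lead you to underestimate how much the protein aggregates.

One possible explanation is that ThT binds assembling species and hinders their growth. Another is that extra dye hides aggregates by raising the background or quenching their fluorescence.

For live imaging of dilute p53, use 1 µM ThT. This reveals individual aggregates without significantly changing their formation. It is enough to detect aggregates at 100 nM to 1 µM protein.

To check a dose, grow parallel reactions with no dye, 1 µM ThT, and 10 µM or your usual dose, with the solvent matched. Image those containing dye at the endpoint. Then bring them all to 1 µM ThT, for example by washing the glass-bound aggregates identically and restaining, and promptly image them all. Aggregates grown without dye must now be clearly visible to serve as the reference. If a sample grown with dye shows less aggregation than this reference, that points to real inhibition. If a high-dose sample looked weaker than the 1 µM sample at first but now matches the reference, that points to a detection artifact. If a sample was clearly readable at first and also matches the reference, its dose is acceptable for that endpoint.

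These concentrations apply to dilute, insect-derived full-length p53, which forms mostly amorphous aggregates at pH 7.2 and 37°C. Don't assume that either the problem at 10 µM or the suitability of 1 µM carries over to concentrated or bacterially expressed p53, its core domain, fibril-forming proteins or plate-reader assays. Check first, too, when changing the p53 variant or protein concentration, or using an intermediate dose such as 5 µM.

Dye added to finished aggregates or withdrawn aliquots just before reading cannot have affected their formation, though a high dose could still hide them. With this p53, a clear positive at your usual dose, judged against a dye-only blank, still stands if you only need to know whether aggregates form under those assay conditions.

When the dye must be present during assembly and the amount of aggregation matters, start at 1 µM for dilute p53, and in any system keep the lowest dose that gives usable detection and matches a reaction grown without dye.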